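Spare capacity can make a damaged process look whole.

Chloroquine, for instance, can reduce the surface molecules with which immune cells display peptides. A control supplied with abundant peptide nevertheless activates T cells normally, probably because the remaining molecules present more than enough.

Likewise, phosphorylation loosens the meshwork lining worm nuclei, allowing detergent to remove it. Mutants missing a few phosphorylation sites pass this test, possibly on the strength of those left, although imaging shows abnormal protein distribution. Both assays ask too little to expose a partial loss.

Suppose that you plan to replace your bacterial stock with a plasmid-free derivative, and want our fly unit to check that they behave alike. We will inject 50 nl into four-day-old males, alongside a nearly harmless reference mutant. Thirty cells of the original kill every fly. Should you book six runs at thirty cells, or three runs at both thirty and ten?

A uniformly fatal challenge may also ask too little. Thirty cells correspond to the excess peptide, and the derivative's remaining virulence to the surviving phosphorylation sites. This dose can mask mild deletion defects, probably by overpowering the host, so we suspect that it could mask a cost of plasmid loss. You might then pool data from unequal strains. Unlike the worm assay, ours can be improved without changing the readout.

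Book both doses. Neither consistent repeats nor a clear result from the reference mutant validates a match under fully lethal conditions. We will adjust the lower dose to kill 90–95% with the original stock, and confirm equal inocula on plates. Allow over 50 flies per group and four days of scoring, and await the lower-dose log-rank comparison before switching stocks.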